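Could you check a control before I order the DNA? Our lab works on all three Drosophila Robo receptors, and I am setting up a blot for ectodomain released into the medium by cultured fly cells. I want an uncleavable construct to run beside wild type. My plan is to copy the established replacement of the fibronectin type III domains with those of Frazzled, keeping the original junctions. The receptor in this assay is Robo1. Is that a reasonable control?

Your receptor is Robo1, the protein for which this replacement was developed, so go ahead. Trouble arises when the design is carried over to a paralog. In cultured cells, Robo3 with that swap still gets cut and loses detectable RPTP69d binding, which calls for fresh mapping and partner screening. You are making no such transfer.

Order the construct with its original junctions, express it at a level similar to wild type, and collect medium over the same interval. Blot lysates alongside the medium to confirm expression and reduced release, as usual.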